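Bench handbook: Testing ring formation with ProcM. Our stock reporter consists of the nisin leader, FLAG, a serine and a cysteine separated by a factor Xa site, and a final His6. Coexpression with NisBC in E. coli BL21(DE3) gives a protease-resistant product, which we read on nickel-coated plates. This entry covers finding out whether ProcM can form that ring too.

1. Replace FLAG with HA when you install the ProcM leader. Tags belong to the substrate, and acidic FLAG can prevent cyclization with ProcM even in a core that NisBC handles well. Changing the leader alone may therefore give a misleading negative.
2. Carry a FLAG version alongside, expecting that it may fail. The evidence is limited and no charge threshold is known, so only a comparison settles your case.
3. Capture by His6 and detect the second tag. Report 100 times digested signal divided by mock-digested signal, since the ring keeps cleaved halves together.
4. Omit ProcM in one control, and change each ring-forming residue to alanine in others. These define background.
5. Test threonine in place of serine. It cyclizes less readily on its own after dehydration, so persistent resistance supports enzymatic closure.
6. If resistance stays at background, remove any remaining densely charged tag or linker before altering the ring. Next, test a natural substrate, looking for 18 Da lost per dehydration. Confirm rings by fragmentation, because closure changes no mass.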